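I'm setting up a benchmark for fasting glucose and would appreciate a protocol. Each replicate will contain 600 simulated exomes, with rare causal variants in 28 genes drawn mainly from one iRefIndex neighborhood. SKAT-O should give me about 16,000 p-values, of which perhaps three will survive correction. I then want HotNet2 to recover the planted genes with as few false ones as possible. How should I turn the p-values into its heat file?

The choice that matters most is how many genes get any heat. Use a lenient threshold, and expect the resulting list to be short.

1. Within each replicate, sort the p-values and compute false discovery rates (FDRs).
2. Count the genes with FDR < 0.5. If there are at least 20, select them all. Otherwise, select the first 20 in the ranking, which is what will usually happen.
3. Write −log p for each selected gene and 0 for every other gene.
4. Run HotNet2 on iRefIndex, choosing the edge threshold, δ, by the same rule in every replicate.
5. Record the fraction of reported genes that you planted and the fraction of your 28 that were recovered.

Your three significant genes would be too few for the software, whose minimum is 20. Even when FDR < 0.05 supplies enough, sensitivity sinks toward what single-gene testing offers. Taking the top 50 or 100 has the opposite fault, with false genes outnumbering true ones in the output. Looking for a bend in the local FDR curve gives unstable results.

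For orientation, precision is about half with a couple of hundred subjects and about nine in ten with four times that number. Both assume the best δ, so a rule that is blind to the planted genes may deliver less. Relative to SKAT-O's top ranks, you should gain precision but not sensitivity.

If you later move to real glucose data, test whether 20 is enough. Run the top 20, 50 and 100 with your δ rule, then repeat several times, preserving the top 20 and handing the other scores to random genes of comparable degree. Similar reporting rates for originals and stand-ins point to noise, whereas a clear lead for the originals favors a longer list.

For this benchmark, build every heat file with FDR < 0.5 and a 20-gene floor.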